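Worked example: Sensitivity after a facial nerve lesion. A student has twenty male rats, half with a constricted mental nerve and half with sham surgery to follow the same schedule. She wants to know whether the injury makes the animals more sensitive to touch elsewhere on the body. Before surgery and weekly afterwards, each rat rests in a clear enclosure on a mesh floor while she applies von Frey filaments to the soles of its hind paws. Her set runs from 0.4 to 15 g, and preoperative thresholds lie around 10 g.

The ordinary paw procedure suits this experiment. Special arrangements become necessary when the chin itself is tested. Rats investigate filaments approaching the face, so they are trained to rear and eat from the tester's fingers. Thresholds during feeding average roughly 16–32 g, requiring filaments up to 40 g, and a rise on the uninjured side can mimic hypersensitivity.

Here the filaments touch the hind paws of resting animals, and the baselines fall within the set. The student needs no food training, fasting or heavier filaments, and should proceed as follows.

1. Let each rat settle on the mesh for about 15 to 30 minutes, until exploration and grooming stop. Keep the tester unaware of the surgical group.
2. Use 0.4, 0.6, 1, 2, 4, 6, 8 and 15 g filaments, beginning at 2 g.
3. Press perpendicular to the middle of the sole until the filament bends, and hold for about six seconds. Score brisk withdrawal or flinching as positive. Repeat the trial if the rat simply walks away.
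4. Choose the next weaker filament after a positive response and the next stronger after a negative one, pausing between applications.
5. Once the response first changes, make four more applications. Together with the two that straddle the change, these give six responses around threshold. Assign 15 g if the strongest filament evokes nothing, or 0.4 g if responses continue down to the weakest, and mark those readings.
6. Calculate the 50% threshold in grams as 10^(X + kδ). X is log10 of the final force in grams, k comes from Dixon's table for the response pattern, and δ is the mean log step, about 0.22 for this set.
7. Compare each paw's change from baseline between injured and sham groups, treating the rat as the experimental unit.

A greater fall in the injured group can be read in the usual way, as evidence that mechanical hypersensitivity extends beyond the face.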